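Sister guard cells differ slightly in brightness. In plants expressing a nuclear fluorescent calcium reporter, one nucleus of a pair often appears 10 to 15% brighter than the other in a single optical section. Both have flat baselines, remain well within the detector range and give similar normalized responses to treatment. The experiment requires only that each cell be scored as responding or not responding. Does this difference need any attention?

No, it needs no attention. A 10 to 15% difference is ordinary in a single optical section, where sister nuclei rarely sit at exactly the same depth and may contain slightly different amounts of reporter. Flat baselines, unsaturated signals and similar normalized responses cover the things that would matter.

Give each nucleus its own region of interest, subtract background, normalize to its own baseline and apply the same response cutoff throughout. When you report the results, remember that sisters are not independent replicates, so summarize the fraction responding per plant. Otherwise, carry on scoring as you are.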